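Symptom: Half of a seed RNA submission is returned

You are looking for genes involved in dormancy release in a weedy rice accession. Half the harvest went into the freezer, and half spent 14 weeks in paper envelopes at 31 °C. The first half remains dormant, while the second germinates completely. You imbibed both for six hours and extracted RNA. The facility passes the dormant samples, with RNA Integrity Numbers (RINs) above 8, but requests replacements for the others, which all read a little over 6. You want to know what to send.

Likely cause: The storage treatment itself is the first suspect. A few warm, dry months can cost about two RIN units without reducing germination. The mechanism is uncertain, and neither fresh extractions nor a longer soak is likely to close the gap.

Check: Confirm that both groups were extracted side by side. Intact dormant controls, uniformly lower stored replicates and full germination together indicate a treatment effect. Look for a handling fault if the controls also drop, replicates scatter, or values lie well below 6.

Action: Ask the facility to accept the existing extracts and to prepare every library by one method that tolerates a RIN near 6. Add seeds from both lots imbibed for several days at a temperature too low for germination.

Analysis: Avoid automatic adjustment for RIN, which can erase the dormancy signal. Compare numbers of expressed genes, the most abundant transcripts and clustering. If the first two hold steady and only one low-RIN group diverges, degradation probably does not drive that divergence, although individual transcripts may be biased.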